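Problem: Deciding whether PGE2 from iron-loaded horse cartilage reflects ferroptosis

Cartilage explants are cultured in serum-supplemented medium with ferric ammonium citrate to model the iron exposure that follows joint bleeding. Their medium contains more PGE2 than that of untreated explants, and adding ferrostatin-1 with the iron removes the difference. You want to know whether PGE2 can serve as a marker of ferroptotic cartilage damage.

The first instinct is to confirm statistically that protected explants resemble untreated ones. That cannot settle it, because ferrostatin-1 may suppress everyday prostaglandin synthesis. Measure this in cartilage by repeating with an inhibitor-only group. Test the iron-by-inhibitor interaction on log concentrations, and accept rescue when iron's fold effect clearly shrinks to about one with inhibitor present. An unchanged fold effect leaves the question open. Include tissue-free medium as well, and require iron-treated samples to exceed it, because damaged tissue may simply consume less of the medium's own PGE2.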